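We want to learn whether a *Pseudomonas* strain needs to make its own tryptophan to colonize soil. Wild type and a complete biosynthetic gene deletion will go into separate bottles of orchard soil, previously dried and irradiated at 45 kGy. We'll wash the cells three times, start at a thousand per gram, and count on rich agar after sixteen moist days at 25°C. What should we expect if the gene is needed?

The usual worry would be tryptophan carried over from the culture, but three washes and that small inoculum deal with it.

I'd look instead at the background, which you take to be zero because a treatment is supposed to make it so. Such treatments can leave enough behind to sustain an outcome, which then seems not to depend on the thing you removed. In speech experiments, software told to eliminate vowel deviations from what speakers hear can pass a good share through. Their continued corrections may then falsely look independent of hearing.

In your bottles, the remainder would be soil bacteria that live through irradiation, with sixteen days to grow on dead biomass. You should see far fewer mutant cells than wild type, but survivors could fill the gap on the plates, and you would call a necessary gene dispensable.

Don't assume that 45 kGy sterilizes dried soil. *Deinococcus* can survive doses of that order, although evidence on how often is thin. Beforehand, incubate rewetted samples and plate them at intervals, keeping plates a week or longer. If anything grows, autoclave all bottles alike, starting with 20 minutes at 123°C for 50 g of moist soil, and retest. Include uninoculated bottles through day sixteen, and compare the strains only after checking each colony type by strain-specific PCR.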